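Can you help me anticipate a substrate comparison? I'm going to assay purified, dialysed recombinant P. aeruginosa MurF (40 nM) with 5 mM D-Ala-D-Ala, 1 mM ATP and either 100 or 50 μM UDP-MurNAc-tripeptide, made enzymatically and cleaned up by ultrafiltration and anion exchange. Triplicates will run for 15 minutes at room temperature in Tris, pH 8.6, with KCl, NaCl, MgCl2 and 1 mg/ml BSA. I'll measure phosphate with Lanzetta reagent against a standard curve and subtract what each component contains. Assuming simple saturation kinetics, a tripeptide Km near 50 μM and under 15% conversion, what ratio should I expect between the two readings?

I picture a MurF molecule leaving dialysis buffer and entering the assay. It finds magnesium, a suitable alkaline pH and plenty of BSA to keep it off the plastic, so I expect it to stay active for fifteen minutes at room temperature. ATP and D-Ala-D-Ala are abundant and barely consumed. With the assumed Km, it initially works at 100/150, or two thirds, of its maximum rate in one tube and 50/100, or half, in the other.

Does its world change as the minutes pass? At the conversion limit, the lower concentration falls from 50 to 42.5 μM, while the higher falls to roughly 90 μM. Using average concentrations of about 46 and 95 μM, I get a ratio near 1.36, hardly different from the initial 1.33. Pushing the ratio towards two would require substantial substrate exhaustion, which your conversion limit excludes.

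Then I follow an unused ATP molecule into the acidic Lanzetta reagent. MurF stops, but ATP can slowly hydrolyse while awaiting the reading. Just 0.5% would give 5 μM phosphate, comparable to the signal, and would compress the ratio if uncorrected. However, ATP in your component blank experiences the same acid, so with matched development times this subtracts out, and the usual citrate addition limits it further.

I would expect the corrected 100 μM reading to be about 1.33 times the 50 μM reading, making the lower about 75% of the higher. At your conversion ceiling, that means roughly 10 versus 7.5 μM phosphate in the reactions.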